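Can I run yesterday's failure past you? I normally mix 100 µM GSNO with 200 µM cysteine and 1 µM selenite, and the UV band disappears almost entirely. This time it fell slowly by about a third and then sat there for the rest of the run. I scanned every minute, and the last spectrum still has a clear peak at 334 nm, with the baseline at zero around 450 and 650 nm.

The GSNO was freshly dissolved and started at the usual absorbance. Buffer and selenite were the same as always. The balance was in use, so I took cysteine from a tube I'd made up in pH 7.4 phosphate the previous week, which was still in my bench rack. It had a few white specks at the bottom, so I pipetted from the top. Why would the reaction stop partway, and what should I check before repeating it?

Your cysteine had most likely oxidised. A week at pH 7.4 in air converts much of it to poorly soluble cystine, which explains the specks. The selenite reaction consumes reduced thiol, so it stopped when that ran out, leaving the S-nitrosothiol peak.

1. Check the old tube with Ellman's reagent at 412 nm against fresh cysteine, or simply discard it.
2. Repeat with cysteine dissolved just before use and kept on ice. If it's the hydrochloride, check that the reaction pH holds.
3. For direct confirmation, reproduce the stall and add 200 µM fresh cysteine. The decay should resume.

If fresh cysteine also stalls, remake the selenite dilution. Keeping a few dry, preweighed portions of cysteine will get you round a busy balance.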